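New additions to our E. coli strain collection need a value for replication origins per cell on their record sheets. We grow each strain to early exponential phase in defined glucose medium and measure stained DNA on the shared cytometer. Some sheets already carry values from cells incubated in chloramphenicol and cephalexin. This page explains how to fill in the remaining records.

Use rifampicin plus cephalexin for every origin count.

1. Add them together, at 300 and 36 µg/ml respectively, to stop initiation and division. Chloramphenicol blocks translation swiftly but lets more origins fire afterwards.
2. Allow about four hours for forks to finish, then record mean chromosomes per cell from stable, discrete peaks.
3. Mark older chloramphenicol entries as upper bounds and remeasure them. Late rounds also finish, so tidy histograms can hide an excess of roughly a quarter.
4. Compare both treatments on halves of one culture, because labs disagree about the effect and your strain may differ.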